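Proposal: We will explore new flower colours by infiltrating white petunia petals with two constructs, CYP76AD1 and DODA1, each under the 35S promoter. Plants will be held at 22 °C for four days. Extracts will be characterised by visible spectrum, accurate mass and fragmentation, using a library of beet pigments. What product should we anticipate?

Review: Identity here rests on agreement with a reference, in measurements that more than one structure could produce. Such agreement usually ends the inquiry, and an unexpected species inherits the expected name. A protein with six subunits, for instance, can leave a sizing column where four would, apparently confirming a published four-subunit structure.

Your library could offer equally false comfort. The two enzymes lead to betanidin, leaving any sugar attachment to the petal. Betanin, with glucose at position 5, and gomphrenin I, with it at position 6, both absorb near 538 nm and give m/z 551, fragmenting to 389. Either would be reported as betanin.

In Nicotiana benthamiana leaves, this gene pair appears to give mainly gomphrenin I, probably through a host glucosyltransferase. Petunia has its own enzymes, so I can only call that a candidate here. Please obtain both standards, isolating gomphrenin I from Gomphrena globosa flowers if necessary, and establish a C18 gradient that resolves them. Include petals that also express a 5-O-glucosyltransferase, which should give betanin. Name the two-gene product only after matching its retention time and spiking it with each standard in turn.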